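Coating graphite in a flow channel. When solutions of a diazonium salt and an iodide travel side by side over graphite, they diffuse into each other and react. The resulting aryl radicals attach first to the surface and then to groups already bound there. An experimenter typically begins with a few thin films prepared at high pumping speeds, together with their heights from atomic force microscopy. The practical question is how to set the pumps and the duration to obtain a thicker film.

Residence time and run time have different effects. Residence time, the channel volume divided by total flow, governs the composition of the liquid. If it is very short, the streams barely react. If it is long, the byproduct iodine builds up. Where capture by iodine is the main loss,

[radical] ≈ production rate / (k[I₂]),

with k near 10¹⁰ M⁻¹ s⁻¹. Thickness therefore passes through a maximum, and a brief run at either extreme may yield only a monolayer of about 1 nm.

To locate the maximum, begin around 0.2 seconds and prepare films at higher and lower flows for the same duration. Compare their step heights at one fixed location, continuing until the best flow has a poorer one on each side. This check is necessary because geometry and concentration can move the optimum, slow-flow evidence is sparse, and iodine's role is deduced from kinetics and modeling.

Run time, by contrast, increases exposure to radicals while leaving the steady composition unchanged. Use it to add thickness at the selected flow, allowing hours for a few nanometers.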